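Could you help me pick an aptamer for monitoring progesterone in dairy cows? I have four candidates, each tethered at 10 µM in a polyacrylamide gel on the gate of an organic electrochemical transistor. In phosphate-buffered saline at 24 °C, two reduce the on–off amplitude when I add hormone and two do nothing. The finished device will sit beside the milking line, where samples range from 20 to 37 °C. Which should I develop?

Keep all four until you have screened them at several controlled temperatures. An aptamer's signal can vanish or reverse while binding persists, apparently because temperature changes how it refolds on binding. Progesterone's neutrality is no obstacle, since refolding can evidently alter capacitance even in a dilute, salty gel.

1. Cast three gels per candidate, plus nonspecific DNA controls with matched loading and buffer.
2. Hold the gels at 18, 21, 25, 30, 35 and 37 °C. At each temperature, repeat blanks until the amplitude ΔV₀ settles.
3. Add ascending progesterone concentrations, waiting 15 minutes each time, and record R = ΔV − ΔV₀ with its sign.
4. Where R clearly exceeds the controls, fit R = Rmax·c/(KD + c), using free concentration c. This KD is apparent.
5. Add temperatures around any null or reversal, and check silent candidates by calorimetry.

Develop one that stays strong and keeps its sign from 20 to 37 °C. Otherwise, thermostat the device away from its null. The evidence comes from only two cortisol aptamers, so yours may never reverse.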